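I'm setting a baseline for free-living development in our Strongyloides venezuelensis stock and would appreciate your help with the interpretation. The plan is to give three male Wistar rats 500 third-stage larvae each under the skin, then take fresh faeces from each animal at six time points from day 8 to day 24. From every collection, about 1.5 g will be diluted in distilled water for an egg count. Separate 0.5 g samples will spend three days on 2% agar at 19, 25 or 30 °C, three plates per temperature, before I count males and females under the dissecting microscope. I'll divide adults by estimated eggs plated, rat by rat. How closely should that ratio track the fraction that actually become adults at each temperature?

The ratio should be a fair estimate of the fraction of eggs that become free-living adults, good to roughly a few tens of percent when eggs and adults are both plentiful. Expect it to be very low, though. Laboratory S. venezuelensis develops almost entirely straight into infective larvae, so you may find only occasional females and no males.

With such a result, it is natural to wonder whether adults were killed or overlooked. To make a common stage look rare, you would have to lose nearly all of them, and nothing here should do that. The distilled water touches only the egg-count sample, while the cultured worms stay on moist agar with no extraction step. Adults are roughly a millimetre long and much stouter than infective larvae, so they are easy to recognise. They mature in about one to three days, depending on temperature, and live for a few days. Some may be immature at 19 °C, dying at 30 °C or hidden in the faeces, but that would only trim the count. It could not conceal a substantial adult population at all three temperatures.

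Precision will mostly depend on numbers. Eggs are unevenly spread through faeces, and a count of four adults carries a sampling error of about 50%, compared with 10% for a hundred. Pool the three plates for each rat, day and temperature, and report the raw counts alongside the ratio. Early collections will be the most informative, because egg output falls as the rats expel their worms. Where you find none, three divided by the eggs plated gives an approximate 95% upper limit, such as 0.1% for 3,000 eggs.

If the plates carry abundant larvae and hardly any adults, you can record that as your stock's real baseline under these conditions.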